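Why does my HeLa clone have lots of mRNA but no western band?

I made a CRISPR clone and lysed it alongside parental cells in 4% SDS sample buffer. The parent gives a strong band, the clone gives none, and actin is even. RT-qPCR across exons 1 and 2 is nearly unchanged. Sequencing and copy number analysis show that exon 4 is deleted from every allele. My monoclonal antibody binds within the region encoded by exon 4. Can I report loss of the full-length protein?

A western band arises when protein is extracted, transferred and bound by an antibody, whereas a qPCR signal requires only the stretch of RNA being amplified. When cells have an intact gene and plentiful message but no band, incomplete recovery in SDS can be hiding protein. That is when comparing lysis with and without 300 mM NaCl is worthwhile.

Your clone, however, has lost the region encoding the antibody's binding site from every allele. It cannot make the protein that this antibody recognizes, so no change in extraction could restore the specific band. The qPCR result is unsurprising because your primers sit outside the deletion, and edited transcripts can remain stable.

Keep your current buffer and report loss of the full-length protein, showing the genotype beside the blot with its parental and loading controls. State where the primers and antibody bind. If you also want to claim that no shortened product remains, do the usual check with an antibody against a retained region, since your present antibody would miss such a product.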